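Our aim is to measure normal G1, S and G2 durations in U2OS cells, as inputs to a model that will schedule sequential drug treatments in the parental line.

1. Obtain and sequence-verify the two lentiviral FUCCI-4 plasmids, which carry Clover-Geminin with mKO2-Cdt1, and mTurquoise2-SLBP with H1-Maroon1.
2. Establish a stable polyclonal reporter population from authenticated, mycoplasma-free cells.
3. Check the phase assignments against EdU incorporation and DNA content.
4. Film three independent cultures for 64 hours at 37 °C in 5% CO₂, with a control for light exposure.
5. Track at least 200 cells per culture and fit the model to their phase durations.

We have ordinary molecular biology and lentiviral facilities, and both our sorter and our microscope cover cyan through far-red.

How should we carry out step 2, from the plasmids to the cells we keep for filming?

The durations will be used to schedule drugs in parental cells, so I need the reporters to leave the cycle's timing intact. Step 3 cannot establish that, because a cell with a prolonged G1 can still be correctly labelled as being in G1. The light control addresses imaging damage, but would also miss slowing caused by the constructs.

The Geminin, Cdt1 and SLBP reporters are fragments chosen for their degradation signals, so I am not very worried about effects such as the rereplication that intact Cdt1 can cause. At high levels, though, they might compete with native proteins for destruction. H1-Maroon1 concerns me more. It marks mitotic chromosomes because it is a linker histone, and extra linker histone can compact chromatin and alter transcription and replication. Sorting the brightest cells would select for the greatest risk of distorted timing. A polyclonal pool averages out integration sites, but would retain that shared burden.

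Could I omit H1? It shares a plasmid with SLBP, which I need to separate S from G2, so it would have to be cut out. That is routine cloning here. Its contribution is to mark the start of mitosis, which I can see in these flat cells from rounding and the dispersal of nuclear Clover when the envelope breaks down. Nuclear SLBP should help me follow the daughters. I cannot say that modest H1 expression would slow U2OS, but I am fairly confident that these measurements do not need it.

The sort could also mislead me. Since the remaining colours oscillate, demanding all of them at once would favour cells near the G1/S boundary and cells that degrade the reporters poorly.

I would therefore delete H1-Maroon1 and its linking element, verify the sequence, package the two vectors separately and transduce at low multiplicity. I would sort many thousands of cells showing turquoise together with either Clover or mKO2, at modest but trackable brightness, then expand them briefly and freeze early stocks. Before filming, I would confirm that their doubling time and EdU and DNA profiles match those of parental cells grown alongside.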